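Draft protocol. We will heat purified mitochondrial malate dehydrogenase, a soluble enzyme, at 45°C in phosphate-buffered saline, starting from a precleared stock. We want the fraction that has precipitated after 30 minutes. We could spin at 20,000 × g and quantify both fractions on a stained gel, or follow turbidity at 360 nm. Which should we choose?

Comments. The first option attributes a whole pellet to one process, which misleads whenever something else contributes. Sludge tests overstate biodegradation that way, probably because some missing carbon has merely stuck to surfaces. In mild extracts of LONP1-depleted cells, the membrane protein COX2 can likewise pellet yet disperse on sonication, possibly because its membrane was incompletely extracted.

That error requires another route into the pellet. Your tube contains no membranes or cell debris, and the enzyme starts in solution. Any clumps, loose or tight, are the precipitate you want. Use the spin, since turbidity depends on particle size as well as amount.

1. Spin heated and unheated samples for 15 minutes.
2. Keep the supernatants and dissolve each pellet in its original volume of denaturing buffer.
3. Load equal volumes and report pellet/(pellet + supernatant).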